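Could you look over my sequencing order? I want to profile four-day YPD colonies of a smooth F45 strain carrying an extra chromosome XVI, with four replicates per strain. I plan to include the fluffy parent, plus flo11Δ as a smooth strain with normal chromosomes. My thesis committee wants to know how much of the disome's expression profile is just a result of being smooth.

Add two independent cis3Δ isolates to that batch. They will be smooth with little expression change. In contrast, flo11Δ reproduces most of this disome's strongest changes, so on its own it would persuade you to overcredit smoothness.

Normalize without chromosome XVI, halve that chromosome's values, and compare the disome's largest fold changes across strains. Report matches to flo11Δ alone as reproduced by FLO11 deletion.

Why the deletions differ remains open, and if cell packing explains it, cis3Δ could understate internal architecture's role. Give your committee the cis3Δ estimate, described as visible smoothness.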